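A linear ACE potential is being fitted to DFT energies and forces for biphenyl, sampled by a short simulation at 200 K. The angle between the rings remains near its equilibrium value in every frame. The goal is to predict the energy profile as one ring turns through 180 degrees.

The barrier geometries are unsampled, so the model's built-in limits matter. Write E = Σ N_Z ε_Z + V, with element counts N_Z, one-body energies ε_Z and interactions V.

At separation, V = 0. Mean-centering therefore puts free atoms at the molecule's average energy. Despite slightly better test errors, this can let unsampled torsions run downhill.

The correct limit requires ε_Z = E0(Z), the ground-spin-state atomic energy at identical DFT settings. Hence fit V to E − Σ N_Z E0(Z) and the forces, without centering or an intercept. The resulting deep well plausibly keeps barriers rising, but evidence is thin, so confirm with a DFT scan.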